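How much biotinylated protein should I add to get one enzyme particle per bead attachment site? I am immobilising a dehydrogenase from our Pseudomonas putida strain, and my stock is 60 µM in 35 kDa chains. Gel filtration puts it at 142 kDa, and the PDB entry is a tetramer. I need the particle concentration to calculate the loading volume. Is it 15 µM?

Dividing by four is the natural first move, but a compact or dissociating hexamer can elute like a tetramer, even when the crystal shows four chains. Your stock could then be 10 µM in particles. Compare your sequence with the PDB construct and run reducing and nonreducing gels, since one strain-specific cysteine can change assembly. Then measure mass by mass photometry and native mass spectrometry at several concentrations, approaching your loading conditions and keeping the same redox state. Divide 60 by the measured subunit count, or by the number-average count for a mixture.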